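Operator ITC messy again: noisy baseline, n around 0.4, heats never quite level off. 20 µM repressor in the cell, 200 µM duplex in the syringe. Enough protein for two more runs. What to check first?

Check first whether the repressor is aggregating when it meets DNA, which could explain the noise, the lingering heats and some of the low n. Look at the recovered cell contents if you have them. Otherwise, mix 10 to 20 µL of 20 µM protein with duplex at molar ratios of 0, 0.2, 0.5 and 2, hold at the run temperature for an hour, spin, and compare the supernatants by SDS-PAGE. Precipitation is often worst early on, when protein is in excess. If you lose protein, repeat the test with another 100 to 150 mM salt, 5% glycerol or half the concentration.

The n itself may be fine. If 20 µM refers to monomer and a dimer binds each operator, you expect 0.5, and 0.4 is within ordinary concentration error or a modest inactive fraction. Remeasure the protein after spinning, and check the duplex concentration and annealing.

Buffer mismatch is the next suspect, particularly salt carried in with the oligos. Dialyse both partners in the same beaker, and replace any DTT with 0.5 mM TCEP. Then run water into water, followed by duplex into dialysate, neither of which costs protein. Noise with water points to bubbles, a dirty cell or a bent syringe. Large heats with duplex point to mismatch, while small, constant ones can simply be subtracted.

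If those checks are clean, heats that keep declining suggest weak or additional nonspecific binding, since you should finish at about four times the expected equivalence point. A quick gel shift across the same ratios should reveal extra complexes. Higher salt and shorter flanking DNA help suppress them.

Spend the first run only after these tests, using spun, degassed samples and about 19 injections, spaced 180 to 240 seconds apart. If binding is tight, 100 to 120 µM duplex will put more points across the transition. If it's still messy, save the last aliquot for fluorescence anisotropy or quantitative gel shifts, which give a Kd with far less protein.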